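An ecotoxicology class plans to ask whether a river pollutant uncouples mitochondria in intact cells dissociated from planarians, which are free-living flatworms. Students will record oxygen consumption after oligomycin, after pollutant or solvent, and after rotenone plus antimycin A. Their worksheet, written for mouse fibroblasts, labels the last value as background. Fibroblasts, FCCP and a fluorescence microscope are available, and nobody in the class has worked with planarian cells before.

**1. What must be true for the worksheet's label to be correct?**

The inhibitors must have blocked respiration. In intact larval cells of one tapeworm strain, they can leave consumption unchanged while mitochondria remain active, so subtraction hides real respiration. That effect is thinly documented and unexplained. For planarians it is only a risk, so keep the inhibitors and check them.

**2. How can the class check?**

Give FCCP-stimulated cells vehicle, the usual inhibitor dose or ten times as much, and record for an hour. Include cell-free wells and fibroblasts given the same stocks. If neither cell type responds, replace the stocks and inspect the injection.

**3. Which analysis should follow?**

If planarian consumption drops to a plateau that FCCP cannot raise, subtract it, using the dose and time that worked. If only fibroblasts respond, calculate (after − before) / before around the pollutant injection, with the starting rate well above cell-free background, and compare with solvent. In either case, conclude that the pollutant uncouples if it raises consumption and, at the same concentration, lowers fluorescence of the membrane potential dye TMRE.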